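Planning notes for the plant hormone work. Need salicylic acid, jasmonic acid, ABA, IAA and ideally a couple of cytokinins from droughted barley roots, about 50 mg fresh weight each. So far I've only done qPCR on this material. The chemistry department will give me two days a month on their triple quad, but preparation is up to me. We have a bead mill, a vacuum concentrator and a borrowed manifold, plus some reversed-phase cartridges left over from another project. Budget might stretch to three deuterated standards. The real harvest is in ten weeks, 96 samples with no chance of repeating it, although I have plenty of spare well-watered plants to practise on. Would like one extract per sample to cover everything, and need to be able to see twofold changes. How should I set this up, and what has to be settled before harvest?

I'll build one extraction around the four acidic hormones, keeping cytokinins only if the pilot detects them. I'll buy deuterated SA, JA and IAA, and check matrix-matched calibration for ABA, borrowing a fourth standard if possible.

My starting method is to mill 50 mg frozen, add 1 mL cold 80% methanol with 1% acetic acid and a few nanograms of each standard, shake cold for 30 minutes, spin and re-extract. I'll pass the supernatants through a conditioned cartridge, collecting the flow-through and an 80% methanol rinse, concentrate short of dryness to protect SA, and make up to 100 µL in 30% methanol. If IAA or cytokinins are swamped, I'll use MCX, eluting acids with methanol and cytokinins with ammoniated methanol.

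I need to drought spare plants now, because their matrix will differ. The first instrument visit will settle sensitivity, recovery and suppression. The second will test a full rehearsal, aiming for CVs below 20%, quantification at half the lowest expected level, and enough biological replicates, probably six to eight.

Before harvest, I'll fix the root zone, time of day and a cleaning routine that gets roots into liquid nitrogen within a minute, since wounding raises JA quickly. I'll also need matching dry weights, as water loss alone could mimic a twofold increase. Backup tissue stays at −80 °C, and extraction batches get randomised.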